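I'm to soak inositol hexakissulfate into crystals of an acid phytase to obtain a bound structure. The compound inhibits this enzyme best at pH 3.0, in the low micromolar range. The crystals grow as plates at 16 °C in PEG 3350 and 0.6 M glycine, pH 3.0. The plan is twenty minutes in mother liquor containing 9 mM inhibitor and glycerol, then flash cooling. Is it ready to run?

The ligand inherits conditions chosen for crystal growth. Whenever a setting is picked to suit one thing, another with a distant optimum can look much worse than it is. A sulfated substrate mimic can lose about a hundredfold in potency over 2.5 pH units, leaving the site empty where the real substrate binds. That would call for measuring inhibition against pH and moving the crystals.

But the trouble requires a gap between the inherited setting and the best one, and both of mine are pH 3.0. The buffer is already concentrated, too. I'll soak for twenty minutes in mother liquor and cool the crystals as written.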